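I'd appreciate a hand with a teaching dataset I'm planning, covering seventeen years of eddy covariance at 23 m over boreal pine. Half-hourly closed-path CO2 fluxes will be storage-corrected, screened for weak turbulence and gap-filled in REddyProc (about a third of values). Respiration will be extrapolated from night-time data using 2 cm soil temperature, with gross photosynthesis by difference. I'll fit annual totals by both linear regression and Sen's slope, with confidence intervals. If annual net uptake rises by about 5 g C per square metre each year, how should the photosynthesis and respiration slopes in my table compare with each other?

Night-time partitioning was developed largely on forest towers much like yours. It relies on having enough dark, turbulent half-hours and a temperature that tracks respiration. Boreal pine meets those needs reasonably well, although midsummer nights are short and soil at 2 cm barely changes temperature under snow. Spring and autumn help constrain the temperature sensitivity, REddyProc refits reference respiration every few days, and winter fluxes are small.

Could the remaining extrapolation error distort your comparison? A steady bias would mostly shift the annual totals, while a drifting one, perhaps from litter accumulating over the sensor, could alter both component slopes. But photosynthesis is calculated as net uptake plus respiration, so any respiration error enters both equally and cancels from their difference, whatever its size. This also means that their correlation is partly built in, which is worth showing students.

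The two estimators behave slightly differently. Least-squares slopes add exactly when fitted to the same years with the same weights. Sen's slopes are medians of pairwise slopes, so they need not.

Your photosynthesis slope should therefore exceed the respiration slope by about 5 g C per square metre per year, each year. The gap will match the net uptake slope exactly for linear regression and approximately for Sen's method. Slopes of 8 and 3 would fit, as would 5 and 0, since the net trend fixes only the difference. Calculate its confidence interval directly from the net series, and note that REddyProc's NEE convention will show it as about −5.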